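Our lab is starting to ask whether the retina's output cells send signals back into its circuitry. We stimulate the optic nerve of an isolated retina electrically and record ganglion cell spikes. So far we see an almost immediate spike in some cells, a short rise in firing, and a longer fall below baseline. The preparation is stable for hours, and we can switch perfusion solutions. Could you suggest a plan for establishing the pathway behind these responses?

The customary approach is to set aside antidromically activated cells, show that bath shocks are ineffective, and assign the remaining rise to gap junctions. Its flaw is that an excitability change caused by nerve stimulation could pass both checks.

Give every phase its own test instead. In the dark, collect 100–200 trials at intervals of 1–1.5 seconds from cells whose resting rate exceeds 1 Hz. Confirm in raw traces that the earliest spike has an antidromic latency, around 5 ms.

Most importantly, follow those same cells into 100 µM meclofenamic acid. Expect this gap-junction blocker to remove the fall, which confirms drug action, and to leave the rise. A surviving rise should not be attributed to coupling.

Separately, apply 100 µM picrotoxin plus 1 µM strychnine. A fall that is sensitive to both treatments supports feedback through coupled inhibitory amacrine cells.

Describe a persistent rise as possibly reflecting intrinsic excitability. Support for that idea is sparse and indirect, and this plan does not exclude partial blockade, chemical excitation or efferent fibers.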